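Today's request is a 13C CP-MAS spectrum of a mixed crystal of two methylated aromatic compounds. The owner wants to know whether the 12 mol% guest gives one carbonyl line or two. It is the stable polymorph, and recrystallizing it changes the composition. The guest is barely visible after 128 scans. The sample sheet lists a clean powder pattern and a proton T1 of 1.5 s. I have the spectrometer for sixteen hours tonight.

Ordinarily I would just average scans at 1.3 × T1, an approach that fails when protons need hundreds or thousands of seconds to recover. That is when dry ball-milling with about 1.6 mol% anhydrous CuCl2 is worth trying, since it can bring T1 near a second while keeping the polymorph. But this powder already relaxes in 1.5 s. Copper would gain me little, and milling could disturb the guest. I'll pack the material as received, set a 2 s delay and collect roughly 28,000 scans before examining the carbonyl region.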